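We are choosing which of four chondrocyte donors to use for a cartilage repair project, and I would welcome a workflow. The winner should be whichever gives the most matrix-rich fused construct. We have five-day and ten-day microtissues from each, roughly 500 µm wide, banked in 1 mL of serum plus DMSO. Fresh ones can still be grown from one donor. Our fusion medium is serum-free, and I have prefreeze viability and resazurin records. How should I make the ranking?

The ranking depends on how you get the microtissues out of their freezing solution. Diluting straight into fusion medium can kill their surface cells, presumably because oncotic pressure, the osmotic pull of proteins, drops suddenly. The dead surfaces persist as glycosaminoglycan-poor seams, so you could reject a good donor for handling damage. Overall viability can miss this: at your size, losing the whole outer 10 µm leaves about 88% alive.

1. Choose the five-day stocks, which should fuse better. Warm all solutions and thaw at 37 °C.
2. Wash each vial's contents in 10 mL of DMSO-free medium containing 90% serum. This removes DMSO while keeping protein high.
3. Transfer to 50% serum for five minutes.
4. Transfer to 10% serum for another five minutes.
5. Wash and resuspend in serum-free chondrogenic medium.
6. Image a sample by confocal live/dead staining, alongside an ethanol-killed control. If the surfaces are dead, thaw another vial where possible, because remodelling is unlikely to rescue the joints within your culture period.
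7. Fuse at 2% oxygen, since 20% can also give pale joints.
8. At fourteen days, section the constructs, examine the interfaces and measure the Alcian blue-positive fraction of the area. Rank donors on these findings across replicate constructs. Resazurin alone is unsuitable because it can decline after thawing even when cells survive.

Before committing all four banks, run this sequence on the donor you can still grow. Include directly diluted and never-frozen microtissues of the same age under the same oxygen. With gradual washing, chondrocyte constructs can look very like the fresh controls.

That pilot matters because the supporting work is small and entirely in vitro, and the size of the loss in your hands is unknown. The oncotic explanation is also unconfirmed, as the extra washes change how DMSO leaves too.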